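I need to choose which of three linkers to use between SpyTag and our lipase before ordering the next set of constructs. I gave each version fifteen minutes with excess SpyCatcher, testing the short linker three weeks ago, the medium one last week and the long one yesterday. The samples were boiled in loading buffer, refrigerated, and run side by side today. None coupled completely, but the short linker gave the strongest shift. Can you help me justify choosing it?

Conjugate can apparently keep accumulating in SDS-boiled samples that contain both unreacted partners, perhaps because some SpyCatcher refolds. Your winner is also your oldest sample, so this gel cannot separate linker performance from storage time. Hold the order and repeat the comparison.

1. Set up the gel first, and time replicate reactions of all three constructs to reach fifteen minutes together.
2. Add SDS buffer, heat for five minutes at 95 °C, and load and run without delay.
3. Include an equal load of each unreacted construct. Rank the linkers by 1 − U/U0, where U is the remaining unshifted intensity and U0 is that construct's reference intensity.

Choose the short linker only if its lead exceeds the replicate scatter on the new gel. Today's values are upper bounds. Inflation might approach twofold, enough to reverse a ranking, but it is poorly documented and cannot be calculated from sample age. To see whether it affects your samples, keep part of a new reaction refrigerated for three weeks and compare it with its fresh result.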